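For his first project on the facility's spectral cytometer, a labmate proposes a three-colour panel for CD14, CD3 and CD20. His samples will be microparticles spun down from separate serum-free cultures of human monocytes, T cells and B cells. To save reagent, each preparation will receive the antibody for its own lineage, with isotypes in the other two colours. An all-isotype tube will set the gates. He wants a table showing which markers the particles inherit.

Pelleted leukocyte microparticles often stain above isotype for markers of the wrong lineage, and even their expected markers reach only about double the isotype signal at best. The antibodies probably attach to the particles regardless of target. Spectral unmixing identifies the dye on an event, but it cannot say why that dye is there, so his gates could fill the table with false entries.

The combinations he means to skip are the controls he needs. For each marker, his other two cultures supply two antigen-negative sources. Both matter, because an antibody can leave one negative preparation dark and light up another.

He should harvest all three cultures the same way and stain equal amounts of each with all three antibodies, holding each antibody's concentration constant. The run should also contain isotypes, antibodies without particles, and a known positive such as CD41-stained platelet particles.

Approve the project with that change. A marker enters the table only when it exceeds all its negatives across repeat harvests, and the remaining entries should read "no specific staining detected".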